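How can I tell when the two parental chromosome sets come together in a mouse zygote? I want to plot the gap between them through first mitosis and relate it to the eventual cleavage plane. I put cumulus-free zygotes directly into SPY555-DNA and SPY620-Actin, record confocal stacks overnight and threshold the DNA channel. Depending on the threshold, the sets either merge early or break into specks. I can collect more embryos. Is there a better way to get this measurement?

The brightness of these dyes in mouse zygotes reportedly depends strongly on whether the zona pellucida was removed before staining. Zona-free embryos label much better, although you would expect small dyes to cross a porous shell anyway. Yours were intact, and your unstable outlines suggest signal close to the noise. Adjusting the threshold cannot recover missing signal, and more dye or laser power can change the division you want to measure.

For the next collection, try this recipe, whose values are practical rather than optimized.

1. Drop a small batch of cumulus-free zygotes into acid Tyrode's, and keep watching so that you can collect them the instant their zonae dissolve.
2. Move them through several KSOM washes without delay. Bare embryos stick and damage easily.
3. Prepare 500 µL KSOM with the DNA dye at 1:1,000 and the actin dye at 1:2,000. Incubate the embryos in it for 1.5 hours at 37°C in humidified 5% CO₂, with no oil overlay.
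4. Rinse into medium containing a 1:1,500 dilution of each dye.
5. Put them in the imaging chamber in that medium before covering with mineral oil.

Next, find new acquisition settings using embryos treated this way. Your old ones could saturate condensed chromosomes, making the two sets look larger and their gap appear to close early. For the same reason, do not pool old and new gap measurements or read their brightness difference as biology.

Be aware that this advice comes from one laboratory, with no figure for the gain and no certainty whether zona loss or the acid causes it. You can test it by staining siblings with and without zonae, imaging them identically below saturation, and dividing zona-free by intact background-subtracted intensity in each channel.

Before trusting the merging times, compare mitotic timing and cleavage with unstained controls. Include both intact and acid-treated ones, so that you can tell damage during removal from the effects of staining and filming.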